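When a signal needs steps beyond the event being tested, its absence cannot show that nothing happened.

Kidney cells grown in perfused chips illustrate this. One poison makes them release the injury marker KIM-1, while another kills them without raising it, possibly by hindering its release. A successful positive control therefore cannot clear the second compound, and dead cells must be counted directly.

**Exercise**

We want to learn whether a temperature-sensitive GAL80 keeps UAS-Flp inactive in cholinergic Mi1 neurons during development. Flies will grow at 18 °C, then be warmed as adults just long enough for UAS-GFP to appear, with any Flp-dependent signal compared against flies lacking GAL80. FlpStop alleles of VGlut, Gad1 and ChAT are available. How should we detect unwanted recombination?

**Solution**

Red fluorescence requires both inversion and expression from inside a host gene. Inversion thus matches cell death, and tdTomato matches KIM-1. With an unsuitable host, even a leaky system would look tight.

VGlut and Gad1 alleles leave Mi1 dark despite GAL4 and Flp, probably because these cells silence both loci. Choose ChAT, which Mi1 expresses and whose allele labels most of these cells.

Count red cells among green ones, expecting roughly 70–95% without GAL80. Warming also releases Flp, so confirm that any inversion predates it by orientation-specific PCR on optic lobes from unwarmed flies. Predict labelling afresh for each locus and cell type, and test a dark allele with nSyb-GAL4 and UAS-Flp before declaring it faulty.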